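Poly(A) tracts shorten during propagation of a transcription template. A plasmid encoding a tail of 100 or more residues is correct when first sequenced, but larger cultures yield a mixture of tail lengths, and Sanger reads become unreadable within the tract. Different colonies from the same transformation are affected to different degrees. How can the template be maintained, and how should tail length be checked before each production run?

Long A tracts slip and recombine during replication, so use a strain such as NEB Stable at 30 °C and harvest before stationary phase. Screen several colonies, bank the best as glycerol aliquots, and avoid serial passage.

If shortening persists, use a lower-copy backbone or split the tail into two roughly 60-residue blocks with a short spacer. For an uninterrupted tail at modest scale, add it by PCR with a long poly(T) reverse primer.

Check every production prep by cutting closely on both sides of the tract and running the fragment on polyacrylamide or capillary electrophoresis beside a verified reference. Reject preps with shorter bands or smearing. Sanger reads fail in long homopolymers even when the template is intact, so use them only to confirm the flanks.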